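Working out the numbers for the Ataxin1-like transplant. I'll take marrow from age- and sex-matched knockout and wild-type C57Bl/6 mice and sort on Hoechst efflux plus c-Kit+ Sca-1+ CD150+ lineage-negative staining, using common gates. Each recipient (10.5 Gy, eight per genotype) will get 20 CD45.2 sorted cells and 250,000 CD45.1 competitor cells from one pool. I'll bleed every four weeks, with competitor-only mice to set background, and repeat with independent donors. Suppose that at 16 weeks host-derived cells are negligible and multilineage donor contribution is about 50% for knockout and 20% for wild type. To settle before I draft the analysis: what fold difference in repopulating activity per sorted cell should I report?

Donor percentage is a share of total output, so it is not proportional to activity. With host cells negligible, the appropriate measure is donor output divided by competitor output. This is 50/50, or 1, for knockout and 20/80, or 0.25, for wild type.

The competitor is the calibrator, and it differs from the test cells in both CD45 allele and composition. Any engraftment disadvantage of the CD45.1 strain, or error in counting the pool, would shift the absolute activities. However, both groups receive the same dose from one pool and both test populations are CD45.2, so that factor cancels between genotypes.

The sort is less certain to cancel. If the knockout altered Hoechst efflux or marker expression, common gates could capture a different mixture of cells. To explain the whole effect, the knockout gate would need to contain about four times the proportion of functional stem cells. That is a large shift for a population selected stringently by both efflux and surface phenotype, and nothing given suggests it. Even then, activity per sorted cell would really be higher. Only the further claim that each individual stem cell is more potent would be affected, and separating frequency from potency requires limiting dilution or single-cell transplants.

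The figure to report is therefore about fourfold greater repopulating activity per sorted knockout cell at 16 weeks, from 1 divided by 0.25. The 2.5-fold ratio of percentages describes chimerism only. Taking one repopulating unit as the activity of 100,000 competitor cells, the 20 knockout cells supply 2.5 units and the 20 wild-type cells 0.625, or about 0.125 and 0.031 units per cell. In the final analysis, calculate the background-corrected donor-to-competitor ratio for each recipient and compare genotypes on a log scale.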